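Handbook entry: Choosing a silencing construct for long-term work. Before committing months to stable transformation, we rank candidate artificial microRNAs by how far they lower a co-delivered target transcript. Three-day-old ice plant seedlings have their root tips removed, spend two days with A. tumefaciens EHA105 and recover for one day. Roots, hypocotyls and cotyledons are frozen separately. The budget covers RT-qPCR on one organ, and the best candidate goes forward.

The telling detail is EHA105, which in these seedlings gives expression mainly in cotyledons, although the wound is in the root.

1. Extract the cotyledons. Roots show no detectable GUS staining, so a low target signal there could be mistaken for strong silencing.
2. Stain whole companion seedlings given intron-containing GUS, because evidence for this distribution is limited.
3. Rank candidates only once the target amplifies from cotyledons given a non-targeting control, with clean no-RT reactions. Otherwise you may be ranking noise.
4. Keep trimming root tips in repeats, because more seedlings then express.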